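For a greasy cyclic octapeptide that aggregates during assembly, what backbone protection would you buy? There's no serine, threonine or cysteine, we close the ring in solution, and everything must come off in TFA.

I'd buy 2,4-dimethoxybenzyl (Dmb) protection, ideally as a preformed Fmoc-Xaa-(Dmb)Gly-OH dipeptide if you have a glycine. It disrupts the hydrogen bonding behind aggregation, often helps ring closure by making a cis amide accessible, and comes off in TFA. The dipeptide also spares you the difficult coupling onto a hindered secondary amine.

One group near the middle is usually enough for an octapeptide, provided it goes in before aggregation starts. Use 2-chlorotrityl resin at about 0.3 to 0.5 mmol/g, and couple 2 to 3 equivalents of dipeptide with DIC and Oxyma for two hours.

Without glycine, I'd choose a 2-hydroxy-4-methoxybenzyl (Hmb) building block at an unhindered residue such as alanine, subject to availability. Its phenol captures the next amino acid and transfers it to nitrogen, although this is slow with valine or isoleucine. That phenol can also be acylated during cyclization, and O-acylated Hmb resists TFA, so treat with piperidine before final deprotection. Standard pseudoprolines aren't an option with your residues.

Release the chain with 20% HFIP in dichloromethane, which preserves the backbone protection more reliably than dilute TFA. Remove the HFIP thoroughly, since it can form esters on activation. Cyclize at about 1 mM in DMF or dichloromethane with 1.5 equivalents of PyAOP and 3 to 4 of DIPEA, keeping the protected residue away from the reacting N-terminus.

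Finish with TFA, triisopropylsilane and water at 95:2.5:2.5 for two to three hours, extending this if LC-MS shows an extra 150 mass units for Dmb or 136 for Hmb. Use Boc protection on any tryptophan, because the released benzyl cations alkylate indoles.

Do your main purification before that last step, as the greasy ring may be much less soluble once its backbone protection is gone.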